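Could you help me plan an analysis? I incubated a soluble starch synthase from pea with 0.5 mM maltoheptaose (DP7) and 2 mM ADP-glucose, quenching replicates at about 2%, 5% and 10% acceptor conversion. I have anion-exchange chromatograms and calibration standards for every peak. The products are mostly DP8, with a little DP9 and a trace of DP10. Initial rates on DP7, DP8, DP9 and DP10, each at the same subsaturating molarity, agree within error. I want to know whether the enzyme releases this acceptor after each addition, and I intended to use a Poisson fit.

Your Poisson fit is the right analysis. It misleads when products react at a different rate from the starting acceptor, as with barley granule-bound starch synthase, which speeds up roughly threefold between DP7 and DP8. Released products then get extended again unexpectedly often and can look like retained chains. Your rates agree across every length in your chromatograms, so the equal-rate assumption holds and you can use the samples you have.

1. Subtract any signal present in the starting material, and convert peak areas to molar concentrations with your standards, since detector response varies with length.

2. Check that the total concentration of chains stays constant. Elongation changes their length without changing their number.

3. For each sample, calculate the mean number of additions per chain, including unreacted acceptor: m = ([DP8] + 2[DP9] + 3[DP10]) / ([DP7] + [DP8] + [DP9] + [DP10]).

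4. Calculate the expected fraction of chains with j additions as P(j) = exp(−m) × m^j / j!.

5. Compare the observed fractions with these predictions, using the scatter between replicates to judge any difference. As a quick check, at low fractional conversion x, about x/2 of the products should carry more than one addition. For your samples, that means about 1%, 2.5% and 5%.

6. Plot the observed share of multiply extended products against conversion and extrapolate to zero. Release after every addition predicts a line through the origin, whereas a clearly positive intercept supports processivity.

All three time points are usable. Even the last has consumed only a few percent of the donor, so you are far from the depletion that lets the reverse reaction redistribute lengths.

If the distributions match and the intercept is indistinguishable from zero, report that the enzyme extends maltoheptaose distributively under your conditions.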